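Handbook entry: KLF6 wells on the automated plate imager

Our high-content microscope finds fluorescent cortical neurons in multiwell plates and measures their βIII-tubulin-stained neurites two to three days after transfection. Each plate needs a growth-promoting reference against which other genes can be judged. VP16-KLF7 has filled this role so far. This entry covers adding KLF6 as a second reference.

The usual way to flag cells for the software is a gene-2A-mCherry cassette. Although VP16-KLF7 works in it, that cassette can remove most of KLF6's effect, which no imager can recover.

1. Use CMV-driven, untagged KLF6 with its stop codon. This matters most, because it preserves the activity you are measuring.
2. Add one part separate EGFP plasmid to four parts KLF6 plasmid, and gate on green cells. Nearly all should express both.
3. Substitute EBFP in the same backbone for control wells, keeping total DNA constant so that DNA load cannot explain a difference.
4. Plate neurons from around postnatal day 7, because slower baseline growth exposes the gain.
5. Stain spare wells for KLF6, since poor overlap with EGFP calls for a new ratio.
6. Measure at least 200 gated neurons per condition and compare culture means from three or more litters, because preparations vary.
7. Validate any linked KLF6 against the untagged version, since the evidence covers only one configuration. Leave other functionally validated 2A constructs alone, as many proteins tolerate them.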